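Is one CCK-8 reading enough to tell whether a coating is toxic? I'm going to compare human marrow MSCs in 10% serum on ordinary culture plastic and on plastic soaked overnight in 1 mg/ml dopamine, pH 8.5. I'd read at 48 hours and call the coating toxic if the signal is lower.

**Best answer:** No, because a lower signal needn't mean death. Thick polydopamine on its own makes MSCs stick harder and divide more slowly, so the signal leads uncoated wells for about 12 hours, then trails at 24–72 hours. This varies from lab to lab, so check yours: compare blank-corrected signal and DNA-based cell counts with uncoated wells at 6, 24 and 72 hours. If both finish lower, use EdU and a dead-cell stain to separate slow division from killing. For growing the cells, go with a light coat or put collagen on top.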